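**Reporters that change address**

A worm neuron bathed in a fluorescent antibody fragment picks up the label on its surface receptors. When those receptors are drawn into the cell, the label goes along. This internal store probably provides much of the glow, so brightness exaggerates how much receptor remains outside.

Cells tagged with radioactive zirconium pose a similar problem in PET scans of mice. As some die, the metal is freed, circulates and lodges in the skeleton. The scan then suggests that far more cells have reached bone than really have.

In each case the signal remains detectable after leaving the place it was meant to mark.

*Worked case.*

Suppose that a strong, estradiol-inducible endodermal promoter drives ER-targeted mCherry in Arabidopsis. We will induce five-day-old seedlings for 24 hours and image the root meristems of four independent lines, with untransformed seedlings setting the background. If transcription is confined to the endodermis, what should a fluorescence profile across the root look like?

The profile locates protein a day after production begins, which leaves time for relocation. Any label that travels will enlarge its apparent territory. The endodermis corresponds to the injected cells, and adjacent layers to the skeleton, although here the source need not die. Expect a bright endodermis, quite possibly with dim shoulders in all four lines, which could be mistaken for weak transcription in the cortex and pericycle.

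The particular reason is that this construct can also produce free mCherry, small enough at about 27 kDa to cross plasmodesmata. Its range cannot be predicted, and there is no correction factor. Instead, take thin, high-magnification sections through the nuclei of the dim cells, setting the exposure for them. ER protein draws a network and a ring around a dark nucleus, whereas free protein fills both nucleus and cytoplasm. Assign expression only to the first pattern, and report the second as probable movement.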